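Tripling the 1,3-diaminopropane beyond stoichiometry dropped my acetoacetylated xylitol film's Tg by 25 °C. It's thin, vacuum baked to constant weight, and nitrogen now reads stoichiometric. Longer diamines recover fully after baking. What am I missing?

My best bet is that some diaminopropane has formed rings instead of bridges. Stoichiometric nitrogen tells you how much remains, but not whether it links chains. I'd consider three causes:

- Cyclisation would best explain why longer diamines recover. Excess leaves many diamines attached at one end, and diaminopropane's free end can attack its own enamine, closing a six-membered aminal. This dead end uses up an acetoacetate and can survive vacuum baking, even in thin films. Longer diamines would need unfavourable rings, so they go on to crosslink as the excess leaves.
- Ester aminolysis could have cut arms off the xylitol, leaving amides and hydroxyls, although longer diamines should do some of this too.
- Exchange could have turned bridges into loops on the same xylitol, lowering crosslink density without changing composition.

The aminal is probable rather than proven, so compare gel fraction, swelling and IR with a stoichiometric film given the same bake, and run NMR on the extracts. Ester returning near 1740 cm⁻¹ with a band near 1240, but no ketone at 1715, suggests aminal. New acetate or amide signals, or freed xylitol, point to cleavage. More swelling with unchanged chemistry suggests loops. For a cleaner test, heat ethyl acetoacetate with excess diaminopropane in a sealed vial, alongside a longer diamine, and compare by NMR or GC-MS.

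Loops may relax on hot pressing, but further baking is unlikely to clear aminals and won't repair cleavage. For the next film, stay near 1.0 to 1.2 amine groups per acetoacetate rather than relying on stripping the excess. If you need free amine for exchange, use 1,6-diaminohexane.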